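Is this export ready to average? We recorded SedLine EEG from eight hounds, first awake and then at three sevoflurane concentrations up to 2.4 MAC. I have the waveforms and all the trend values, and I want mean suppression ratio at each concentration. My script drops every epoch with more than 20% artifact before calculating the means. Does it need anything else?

Those means could understate suppression, because SedLine sometimes flags a motionless dog's flat EEG as artifact. Before deleting anything, read the raw trace, suppression ratio and muscle activity together. A nearly flat trace with quiet muscles and acceptable impedance suggests suppression, so keep it. Report losses per concentration, and calculate means with and without your filter.

Check unflagged epochs too, since heavy suppression can carry little artifact. On limited evidence, artifact at peak suppression may exceed awake levels with sevoflurane yet fall below them with isoflurane or propofol, for unknown reasons.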